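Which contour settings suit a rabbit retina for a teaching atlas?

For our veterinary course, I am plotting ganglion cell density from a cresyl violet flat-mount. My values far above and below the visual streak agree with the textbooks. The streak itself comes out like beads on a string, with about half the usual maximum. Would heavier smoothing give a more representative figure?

Best answer: Smoothing cannot restore cells you never saw. Adherent vitreous can keep dye from the crowded central strip, lowering and fragmenting a streak while distant counts remain correct. This explanation comes from fish, so verify it in your rabbit.

Put the slide back under the microscope and compare cells along the streak with those farther out. If they look ghostly, those counts are unusable. Make a fresh mount, lifting away all the gel over the streak without touching the cell layer. Draw your contours only after confirming that both regions stain equally well.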